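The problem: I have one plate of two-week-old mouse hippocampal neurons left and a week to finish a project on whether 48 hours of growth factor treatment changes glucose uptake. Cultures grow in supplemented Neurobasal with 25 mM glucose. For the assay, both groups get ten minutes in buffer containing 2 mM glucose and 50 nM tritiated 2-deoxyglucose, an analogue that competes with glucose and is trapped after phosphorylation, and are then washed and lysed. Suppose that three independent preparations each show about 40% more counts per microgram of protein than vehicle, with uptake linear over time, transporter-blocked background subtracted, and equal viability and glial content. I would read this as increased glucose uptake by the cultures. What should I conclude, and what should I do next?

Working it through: The supposed result is a reproducible 40% rise in trapped tracer per unit protein. Reading it as glucose uptake requires that the tracer faces comparable competition in both groups and that the denominator is not creating the difference.

Competition deserves attention first, because a growth factor could change how much glucose the cells remove from their medium over 48 hours. Had tracer been added to that spent medium, lower glucose in treated wells could have raised counts without any change in the cells. Here, both groups are assayed in the same 2 mM buffer, and the 50 nM tracer is negligible beside it. Glucose carried over inside cells could briefly compete for hexokinase, but that pool is small and turns over quickly, and linear accumulation argues against an important transient.

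Saturation of uptake or loss of label is also made unlikely by the linear time course. Surface binding and trapped buffer are covered by the blocked background. Cell death and a larger glial population are excluded by the stated measurements. Normalization could inflate the result if treatment reduced protein per cell, but a fall of nearly 30% would be needed, which is implausible in equally viable cultures given a growth factor. Extra growth would instead make the increase per cell larger.

Deoxyglucose and glucose are not handled identically by transporters and hexokinase, so a shift in the limiting step could make the true percentage somewhat different. Nothing stated suggests a shift large enough to manufacture the whole effect. The assay also does not separate transport from phosphorylation, or neurons from glia, but the proposed claim concerns uptake by the cultures and needs neither distinction. One further plate could not establish a mechanism across independent preparations anyway.

The intended reading therefore stands with good confidence. Treatment for 48 hours increases glucose uptake by these cultures, measured as about 40% more deoxyglucose accumulation per microgram of protein at 2 mM glucose. No further experiment is needed, and the remaining week should go to writing it up.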